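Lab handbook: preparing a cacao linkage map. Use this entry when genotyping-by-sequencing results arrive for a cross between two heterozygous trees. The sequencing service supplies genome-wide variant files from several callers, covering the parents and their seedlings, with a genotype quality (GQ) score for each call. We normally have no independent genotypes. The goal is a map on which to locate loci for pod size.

1. Classify every site from each caller, because false heterozygotes accumulate at monomorphic sites, can survive strict GQ cutoffs, and escape comparisons of shared markers. Exclude unrelated or poorly sequenced trees, repeats, fixed alternative sites and sites under 80% called. For n called trees, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n).

2. Count errors by class, since pooling hides bias.
   - For Ho <0.2 (monomorphic), count calls carrying the minor allele.
   - For Ho 0.2–0.8 and MAF ≤0.37 (AA×Aa), count minor homozygotes and inconsistent parents.
   - For Ho 0.2–0.8 and MAF >0.37 (Aa×Aa), count homozygous parents.
   - For Ho >0.8 (AA×aa), count homozygous seedlings and heterozygous parents.

3. Repeat across cutoffs, because GQ scales differ. Choose settings by comparing errors at equal numbers of calls in the two middle classes.

4. Map sites with Ho around 0.4–0.6 and consistent parents, which removes most spurious SNPs. Widen this window for small families.

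5. Confirm that linkage groups match the ten chromosomes, since these counts miss false heterozygotes in seedlings at mappable sites.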